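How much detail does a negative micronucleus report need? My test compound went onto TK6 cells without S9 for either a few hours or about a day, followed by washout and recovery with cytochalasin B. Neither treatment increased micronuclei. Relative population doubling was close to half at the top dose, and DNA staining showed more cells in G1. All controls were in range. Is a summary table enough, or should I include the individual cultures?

The G1 accumulation is what catches my eye. Cells held there may not reach mitosis before washout, and recovery only lets them divide without the compound. That is the suspected reason why oestradiol can be negative after one day at cytotoxic doses yet positive after two.

Include individual cultures, but first repeat your treatments alongside a 48-hour exposure, with time-matched controls. Wash, give 23 hours in cytochalasin B at 4.5 µg/mL, and harvest the new arm at 71 hours. Keep density below a million cells/mL. Reset its top dose to about 50% relative population doubling using cultures without cytochalasin B, as you may need far less compound.

A significant, dose-related increase beyond historical limits at acceptable toxicity counts even in that arm alone. Arrest itself proves no genotoxicity, but your negative needs all three arms to be valid and negative.

This is a precaution drawn from limited oestradiol evidence, so let the comparison decide, and explain why you exceeded the usual 1.5–2 cell cycles.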